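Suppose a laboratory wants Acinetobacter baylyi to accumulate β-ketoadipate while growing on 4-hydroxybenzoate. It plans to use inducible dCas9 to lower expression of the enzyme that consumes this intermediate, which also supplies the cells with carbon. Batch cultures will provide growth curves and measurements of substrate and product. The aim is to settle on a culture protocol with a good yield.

Treat induction time as a variable before adopting the habit of adding inducer with the inoculum. In Pseudomonas putida growing solely on p-coumarate, repressing pcaIJ from early exponential phase gives more β-ketoadipate and a lower minimum growth rate than repressing it from inoculation. That knowledge rests on one guide, strain, substrate, promoter and dose, so in Acinetobacter it is an effect to check for.

Induce one set of replicate cultures at inoculation and another as its density begins to climb exponentially. Give each set a non-targeting control. Continue for at least three doublings after the later addition, calculating growth rate as the slope of ln(OD) over short sliding windows. Compare rates at matched densities, since final OD can conceal a slowdown. When the substrate is gone, calculate moles of product per mole consumed.

This comparison reveals whether timing matters, though not why. If both schedules resemble the controls, strengthen the knockdown. If both work equally well, take either. If one improves yield by more than the replicate scatter, adopt it.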